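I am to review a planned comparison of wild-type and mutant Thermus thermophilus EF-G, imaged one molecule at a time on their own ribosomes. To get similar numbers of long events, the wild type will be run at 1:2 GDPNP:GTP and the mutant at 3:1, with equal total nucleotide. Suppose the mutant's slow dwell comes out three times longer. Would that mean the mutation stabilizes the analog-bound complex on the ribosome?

The mutant would be sitting in the richer analog mixture, so protein and ratio change together. With E. coli EF-G, raising that ratio can by itself stretch stalls severalfold, likely because the factor gets free by slowly exchanging GDPNP for GTP. I don't know whether the Thermus protein does this, or by how much, but a threefold difference would not rule it out.

I need each protein at both 1:2 and 3:1, plus its own GTP-only control, under identical illumination. I'll measure bleaching, which could flatten real differences, and censor truncated dwells. Then I'll fit two exponentials by maximum likelihood with the slow lifetime and fraction free. Once both ratios have plenty of stalls, I'll fix each protein's normal release from its control and compare shared with separate stall lifetimes. Every value will carry its GDPNP and GTP concentrations.

If the gap vanishes in matched mixtures, I'll attribute it to the nucleotides. If it persists, I'll conclude that the mutation prolongs stalls at those concentrations, and I won't call either lifetime intrinsic if it shifts with the ratio.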